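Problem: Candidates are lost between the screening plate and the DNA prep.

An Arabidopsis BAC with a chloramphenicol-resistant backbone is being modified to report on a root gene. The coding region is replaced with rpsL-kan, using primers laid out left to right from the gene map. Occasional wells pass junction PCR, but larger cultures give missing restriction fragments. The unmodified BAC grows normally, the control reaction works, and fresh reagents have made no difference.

Possible cause: The intermediate may be unstable with the cassette facing this way. Having a separate promoter and being destined for removal do not make it neutral while the BAC replicates in E. coli. Repeating the reaction simply rebuilds the same molecule.

The precedent is human transthyretin, where the cassette belongs antiparallel to the gene. Transcription into adjacent DNA might explain this, but the mechanism is unproven, and a plant locus needs its own test.

Remedy:

1. Reverse the cassette. Attach the reverse complement of its last 24 bases to the 3′ end of the upstream primer's arm, and its first 24 bases to the downstream primer's arm.
2. Screen in 96-well plates. Pair the upstream flanking primer with one reading out of the kanamycin end, and the downstream primer with one reading out of the promoter end.
3. Digest positives and resolve them by pulsed-field electrophoresis.
4. Transfer verified DNA to a fresh streptomycin-resistant strain on chloramphenicol and kanamycin.
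5. Proceed if regrown cultures show the right fragments and streptomycin sensitivity, inserting the reporter in the root gene's direction.

For the next unfamiliar gene, start both orientations together.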